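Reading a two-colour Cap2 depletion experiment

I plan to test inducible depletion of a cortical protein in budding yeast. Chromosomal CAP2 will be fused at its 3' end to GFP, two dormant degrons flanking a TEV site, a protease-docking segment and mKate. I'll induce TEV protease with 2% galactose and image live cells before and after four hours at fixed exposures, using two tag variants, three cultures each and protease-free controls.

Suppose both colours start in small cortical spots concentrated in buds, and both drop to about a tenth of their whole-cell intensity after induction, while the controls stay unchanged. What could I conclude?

Cap2 is a subunit of actin capping protein and normally sits in cortical actin patches, which cluster in growing buds. A tag this large could displace it, in which case you would only be testing depletion of a free cytosolic protein. However, that would give diffuse fluorescence or misplaced clumps. Both colours start in small cortical spots concentrated in buds, just as expected for Cap2, so the fusion is reaching the right place.

TEV cleavage separates Cap2-GFP, with an exposed C-terminal degron, from the mKate fragment, with an exposed N-degron. Cutting alone, or release from the patches, would redistribute fluorescence while leaving the whole-cell total about the same. A tenfold fall in that total means the fluorescent proteins are being lost. Unchanged protease-free controls, given the same galactose and imaging, exclude bleaching and the change of sugar as explanations, and agreement across cultures and variants shows that the effect is reproducible.

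You could conclude that both tag variants allow efficient, TEV-dependent depletion of correctly localised Cap2, and that both degrons work, each removing its own side of the cut. Provided background is subtracted, roughly 90% of each fluorescent portion is gone by four hours. The system can therefore deplete a protein associated with the cortical actin cytoskeleton.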